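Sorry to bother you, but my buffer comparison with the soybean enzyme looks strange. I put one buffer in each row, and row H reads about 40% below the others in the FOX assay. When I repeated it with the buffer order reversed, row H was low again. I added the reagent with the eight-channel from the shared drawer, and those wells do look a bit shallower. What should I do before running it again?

Check the eight-channel first, because the channel serving row H is almost certainly delivering too little reagent. The low signal stayed with the row when the buffers moved, and the shallow wells point to missing volume.

1. Fit fresh tips firmly, draw up water at your assay volume, and compare the levels. Hold the pipette upright for 20 seconds and watch for drips. If reseating the tips cures it, the problem was a poor seal, which is common on end channels.

2. Dispense into eight preweighed tubes and weigh them, repeating a few times. Each 100 µL should weigh 100 mg, and the channels should agree within about 2%. For a quicker check, dispense dye into a plate, then turn the pipette around and fill another column. If the low well moves to row A, it's that channel.

3. If it stays low with well-fitting tips, look for a cracked tip cone, worn O-ring or blockage. Label the pipette for servicing and borrow another, or use a single-channel or repeater with timed additions.

4. If all channels deliver properly, consider a tilted or nearly empty reservoir, which lets the end tip draw air. Evaporation is less likely, but if filled wells shrink on standing, seal the plate and avoid the outer wells.

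For the rerun, use plenty of reagent in a level reservoir and pre-wet the tips two or three times. Reverse pipetting helps if your reagent contains methanol, which tends to drip. Spread each buffer's replicates over several rows. Make standards in each buffer at each pH you use, since both can change the FOX color yield and mimic a difference in activity. Before using enzyme, run one column of identical mid-range standard to confirm that A through H agree within about 5%.

Discard the old row H values, since too little reagent changes the chemistry as well as the depth and can't be scaled back reliably. Rows A to G are probably usable if those channels pass, but convert each with its own buffer's curve before comparing them.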